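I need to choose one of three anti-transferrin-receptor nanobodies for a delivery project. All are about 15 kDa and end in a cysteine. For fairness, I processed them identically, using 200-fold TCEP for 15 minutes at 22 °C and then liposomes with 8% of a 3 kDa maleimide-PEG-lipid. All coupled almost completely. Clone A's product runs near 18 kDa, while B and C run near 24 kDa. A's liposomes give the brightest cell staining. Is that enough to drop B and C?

Not yet, because your ranking may reflect how well each clone tolerates TCEP. Work out (product mass − nanobody mass) / lipid mass. A carries about one lipid, whereas B and C appear to carry three. Nanobodies differ in disulfide stability, and your treatment can open the core bond, letting both of its cysteines join the terminal one on the membrane. Identical handling therefore does not guarantee comparable conjugates.

For each clone, try 200-fold TCEP for 5 minutes at 22 °C and for 15 minutes on ice, removing it immediately afterward. Couple to liposomes with 4% maleimide-PEG-lipid and 4% methoxy-PEG-lipid, and keep the original recipe as a control. After quenching, but before cleanup, use a gel to measure how much protein coupled and how much of that sits at 18 kDa. Pick whichever condition keeps both high for that clone.

Now repeat the staining at matched nanobody loading, adding receptor-negative cells and a free-nanobody block. A could still win, since harm to binding from multiple anchors is plausible but unproven. This comparison will give you a sound reason to choose.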